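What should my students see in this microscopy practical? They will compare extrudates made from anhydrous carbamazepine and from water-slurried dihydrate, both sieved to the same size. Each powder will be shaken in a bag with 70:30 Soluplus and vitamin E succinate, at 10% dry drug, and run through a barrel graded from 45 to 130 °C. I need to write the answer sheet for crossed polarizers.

Particle size often confounds such comparisons, but your sieving takes care of the starting sizes.

Look at how long the difference between your samples has to survive. If one material owes its advantage to a short-lived condition, any delay before that condition is used can erase the contrast.

The dihydrate's advantage is probably the disorder left by losing water. In your bagged mixture, it can recrystallize at around 85–90 °C while the polymer is still softening. Expect bright crystals in both fields, and students concluding that the starting form makes no difference.

To show them a contrast, leave the drug out of the bag and let it dehydrate in polymer that has already melted. Process the carrier at 140 °C upstream, bring it down to about 60 °C, and meter in each drug form separately, just ahead of a 90° kneading block. Your sheet can then predict a dark field for the dihydrate and bright specks for the anhydrous drug.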